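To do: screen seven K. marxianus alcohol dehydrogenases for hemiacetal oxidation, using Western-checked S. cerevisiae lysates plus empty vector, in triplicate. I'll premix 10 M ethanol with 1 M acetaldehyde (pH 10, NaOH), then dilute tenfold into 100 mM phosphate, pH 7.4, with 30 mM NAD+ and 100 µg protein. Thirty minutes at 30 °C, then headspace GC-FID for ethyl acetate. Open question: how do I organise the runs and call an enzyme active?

Run all seven lysates and the empty vector together in each of three blocks, using an independent lysate preparation per block. Call an enzyme active when its ethyl acetate is quantifiable and consistently above the matched empty vector, using ANOVA with block as a factor and Dunnett's test for the seven comparisons.

Use one fresh premix per block, randomise vial order and stagger the starts so that each gets 30 minutes. Stop all reactions identically, keep the vials sealed, and calibrate with ethyl acetate in the assay mixture. Report the excess over empty vector as nmol per minute per mg of lysate protein, averaged over the incubation.

Could the alkaline premix supply ester by itself? Ethanol and acetaldehyde readily form the hemiacetal, but turning that into ethyl acetate requires oxidation. The Tishchenko route needs an alkoxide catalyst under essentially dry conditions, while this mixture contains plenty of water at only pH 10, where the main side reaction is aldol chemistry. Any trace ester, formed or present in the reagents, also goes equally into every vial, including the empty vector. It cannot make one enzyme stand above that control, so the premix is fine as planned.

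The same comparison accounts for the host's own alcohol dehydrogenases. With expression confirmed by Western, score lysates that match the empty vector as having no detectable activity under these conditions, and take those above it forward as hits.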